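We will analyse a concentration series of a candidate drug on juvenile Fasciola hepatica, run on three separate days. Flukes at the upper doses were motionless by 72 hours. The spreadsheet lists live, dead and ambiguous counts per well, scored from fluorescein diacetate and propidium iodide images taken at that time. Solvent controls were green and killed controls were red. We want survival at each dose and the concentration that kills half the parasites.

Counts like these arise when each fluke is classified by its fluorescence. Active enzymes in intact cells generate the green signal, while damaged membranes admit the red dye. Survival figures become unreliable when stillness is used to assign death, since paralysed juveniles can live for days far above a motility IC50. Here the classifications came from staining, with both controls behaving correctly, so the standard mortality analysis applies.

For each well, we will calculate survival as 100 × live / examined and tabulate the counts by dose and day, showing ambiguous individuals separately. We will fit a binomial logistic model of the proportion dead against log concentration, allowing for differences between days and for any background death in solvent wells.

The 72-hour LC50 will be reported with its 95% confidence interval, provided the tested doses span 50% mortality. Otherwise, we will state that it lies outside the tested range. Doses with clear mortality above the controls will be described as flukicidal under these culture conditions. No further assay is needed for that conclusion.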